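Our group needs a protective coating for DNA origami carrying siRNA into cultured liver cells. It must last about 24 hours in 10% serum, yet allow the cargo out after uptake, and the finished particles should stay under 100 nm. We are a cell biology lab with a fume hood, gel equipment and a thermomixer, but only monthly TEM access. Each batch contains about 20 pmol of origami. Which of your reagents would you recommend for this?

I'd use PEGylated oligolysine, usually sold as K10-PEG5k. I don't supply reagents, but it is available from polypeptide suppliers. It coats origami on mixing, adds only a few nanometers, and slows degradation in serum roughly tenfold, putting 24 hours within reach. Because it binds electrostatically, it is less likely than a permanent shell to trap your siRNA. Keep the bare design below about 80 nm.

Purify the loaded origami, then add polymer at one lysine amine per phosphate, counting the siRNA. For 20 pmol of a full-size origami, that is about 30 nmol of polymer, or 0.2 mg. Mix equal volumes quickly, aiming for 20 to 50 nM origami, and leave for an hour at room temperature. Try ratios of 0.5, 1 and 2 on small aliquots first. Coated particles may barely enter an agarose gel because their charge is neutralized, so use DLS or your monthly TEM session to judge size and aggregation.

Test protection in your actual medium at 37°C for 0, 4, 8 and 24 hours beside a bare control, using one serum lot. Stop digestion with EGTA and strip the coat with chondroitin sulfate before running the gel. Follow labeled siRNA too, since it can degrade while the carrier survives. Chemically stabilized siRNA, facing inward on a disulfide linker, gives you both protection and a release route.

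If protection falls short, crosslink the coat with reducible DTSSP in an amine-free buffer. Glutaraldehyde is better established and very protective, but may hinder release. Disulfide-bridged silica is worth considering for harsher conditions, though it is hard to optimize with your batch size and TEM access.

Endosomal escape is the likeliest obstacle to knockdown, so include the same particles with a transfection reagent. If only those work, the cargo is active and delivery is limiting. If uptake itself is low, add GalNAc ligands, provided your cells express the asialoglycoprotein receptor.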